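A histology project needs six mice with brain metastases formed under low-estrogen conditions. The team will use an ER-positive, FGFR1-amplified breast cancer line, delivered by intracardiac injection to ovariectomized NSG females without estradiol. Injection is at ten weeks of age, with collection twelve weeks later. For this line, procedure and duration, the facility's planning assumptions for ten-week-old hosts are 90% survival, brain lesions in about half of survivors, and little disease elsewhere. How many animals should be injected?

The calculation follows from what must happen for a mouse to yield a useful brain.

First, establish whether the assumed rates describe these hosts. Metastatic growth depends on the animal as well as the cells. Mice older than a year can support ER-positive disease in brain and body without estradiol, even after ovariectomy, so rates borrowed from young animals can seriously understate their burden. Here the mice start at ten weeks and finish at twenty-two, exactly as the assumptions specify. The ordinary calculation holds, with no allowance needed for deaths of old age or age-related systemic outgrowth.

Second, combine the two required events. A mouse survives to collection with probability s, and a survivor has brain lesions with probability p. Its chance of being useful is q = s × p, which here is 0.9 × 0.5 = 0.45.

Third, solve for the cohort size. Injecting N mice yields N × q useful animals on average. For a target of k, this gives N = k/(s × p). Six divided by 0.45 is about 13.3, which rounds up to 14.

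Fourth, allow for chance. If animals behave independently, the useful count is binomial, and the probability of exactly j successes is C(N, j) × q^j × (1 − q)^(N − j). Sum this from j = 6 to N. With 14 mice, the chance of reaching the target is only about two in three. The smallest cohort that exceeds 90% is 19.

Finally, verify the outcome in the normal way. Look for head signal that rises over time above a tumor-free animal's background, and confirm parenchymal lesions by blinded counts in spaced sections. Continue standard body imaging and humane endpoints.

The team should inject 19 mice for 90% assurance, using the facility's assumptions unchanged.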